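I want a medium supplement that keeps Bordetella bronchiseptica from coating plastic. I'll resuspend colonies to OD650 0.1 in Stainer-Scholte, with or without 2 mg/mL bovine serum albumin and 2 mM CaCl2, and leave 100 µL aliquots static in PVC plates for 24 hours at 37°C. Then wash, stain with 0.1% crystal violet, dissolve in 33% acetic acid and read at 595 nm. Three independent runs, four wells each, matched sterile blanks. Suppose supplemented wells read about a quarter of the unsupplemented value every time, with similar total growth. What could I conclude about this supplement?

Crystal violet reports material left on the plastic after washing, so I first ask whether the signal could fall fourfold without less being attached. Similar growth rules out simply having fewer bacteria. Adsorbed albumin or calcium phosphate deposits might retain some dye, but that would raise the supplemented reading, and the matched blanks should largely account for it.

I also wonder whether something carried with the albumin, such as fatty acids, could be the active ingredient. At 2 mg/mL, albumin is about 30 µM, so bound contaminants might reach roughly tens of micromolar, with much less free. That seems a less likely cause than albumin coating the PVC, or albumin and calcium altering bacterial adhesion. Even if a contaminant caused the whole effect, the supplement as prepared would still work. It would matter for a claim about the protein itself, or when changing albumin grade.

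I would conclude that this BSA and calcium supplement reproducibly reduces attached B. bronchiseptica biomass by about 75%, as measured by crystal violet, without appreciably inhibiting growth. That applies to this strain on PVC after 24 static hours at 37°C. Some coating remains, and the comparison doesn't identify the responsible component, but the supplement largely does what you want.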